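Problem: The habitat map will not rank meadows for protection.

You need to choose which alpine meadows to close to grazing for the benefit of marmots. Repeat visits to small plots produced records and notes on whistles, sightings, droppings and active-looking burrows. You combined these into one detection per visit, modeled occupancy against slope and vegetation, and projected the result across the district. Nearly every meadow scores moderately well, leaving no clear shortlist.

**Likely cause:** Vacant plots are being counted as occupied, which can flatten the habitat effects behind the map. Abandoned burrows persist, and even a real whistle may come from beyond the plot.

**Remedy:** Rebuild the occupancy estimates before ranking.

1. Sort individual finds into certain and uncertain. A burrow that a marmot was seen entering is certain, while one that just looks used is uncertain, as are whistles. Apply equally firm rules to droppings.
2. Retain a 0/1 record per visit for each sign and grade.
3. Model its probability as z·p_s + (1−z)·f_s, where z is latent occupancy, predicted by habitat, and p_s and f_s are its own true and false detection rates.
4. Set f_s = 0 for certain records only. They establish known occupied plots, allowing the other error rates to be estimated.
5. Fit by MCMC, check predictions for each sign, and redraw the map.

**Limits:** This requires error-free confirmations and signs that are independent given occupancy. See whether the shortlist survives stricter grading and, if confirmations are few, different priors.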